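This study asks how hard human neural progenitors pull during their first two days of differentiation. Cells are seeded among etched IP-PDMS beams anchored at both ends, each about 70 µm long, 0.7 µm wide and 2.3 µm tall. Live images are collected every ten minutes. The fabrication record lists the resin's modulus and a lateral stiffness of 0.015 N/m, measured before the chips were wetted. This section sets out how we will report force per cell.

Multiplying deflection by the recorded stiffness would be customary, but could inflate forces about sixfold. These beams soften that much simply on immersion, then change little with warming or two days in medium. Calculation is no remedy, since wet beams can be three to eight times stiffer than models without prestress predict. No such model will supply or adjust our stiffness.

We will mount a chip at 90° and push edge beams sideways in liquid, using a calibrated tipless AFM cantilever with stiffness k_c within threefold of 0.0025 N/m. Slow curves will give S, the slope on rigid substrate divided by that at midspan. For cantilever tilt θ, k = k_c/[(S − 1)cos²θ]. We will confirm stability in warm medium over 48 hours.

Forces will be kδ for live midspan deflections δ, or read from the measured curve if it bends. Values beyond the calibrated range will be flagged as assuming linearity. Only beams loaded by one cell and recoiling after its departure will count. A mean in the tens of nanonewtons will trigger a calibration review.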